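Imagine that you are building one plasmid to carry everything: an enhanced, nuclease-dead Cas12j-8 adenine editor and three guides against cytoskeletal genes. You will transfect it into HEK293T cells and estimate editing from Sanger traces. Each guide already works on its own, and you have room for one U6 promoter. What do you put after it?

A specialist spots the words "nuclease-dead", because the disabled RuvC site also processes guide arrays in vitro. Surely you need tRNAs, then? Probably not. In these cells, three plain repeat-spacer units edit about as well as separate guides, and editing survives without a terminal HDV ribozyme. So build the plain version first. The evidence is thin, so compare it with matching single-guide plasmids, alone and mixed, at equal editor and total DNA doses. Reach for processing elements only if it falls reproducibly below the mixture.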